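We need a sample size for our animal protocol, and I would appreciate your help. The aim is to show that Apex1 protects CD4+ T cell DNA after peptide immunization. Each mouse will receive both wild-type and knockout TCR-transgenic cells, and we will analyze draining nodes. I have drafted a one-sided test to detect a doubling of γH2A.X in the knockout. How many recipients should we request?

Fix the hypothesis before counting mice, since the knockout will probably stain less. If so, adding animals will never rescue your one-sided test. Responding wild-type T cells have high γH2A.X from replication and repair signaling. Removing Apex1 leaves abasic sites unincised, curbs division and increases death, so badly damaged cells can look quiet.

Make abasic sites your primary outcome. Measure them by aldehyde-reactive probe on day four or five, in cells sorted by genotype and division, and add an apoptosis stain. Both should be elevated in knockouts.

Keep γH2A.X as a secondary outcome on days five to nine. Analyze log(knockout intensity/wild-type intensity) per recipient, anticipating a negative mean.

Support for that direction is modest and other labs have had mixed results, so run a pilot to check it and estimate variability. For 80% power at a two-sided 5% level, start with n = 7.85 × (s/d)², where s is the standard deviation of paired differences and d is the smallest difference worth detecting. Refine this with a paired t-test power calculation, since the approximation underestimates small samples.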